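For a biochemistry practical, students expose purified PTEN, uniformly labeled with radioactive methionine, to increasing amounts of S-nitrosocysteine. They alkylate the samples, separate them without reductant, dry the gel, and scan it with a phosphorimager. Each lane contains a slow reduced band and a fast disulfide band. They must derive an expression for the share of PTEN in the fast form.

Rejecting the band ratio merely because S-nitrosocysteine was used would discard a valid measurement. The ratio fails when an antibody underdetects oxidized PTEN, but this signal comes from radioactive decay, which oxidation cannot alter.

Both forms carry the same label and yield k counts per molecule. Thus, D disulfide molecules give kD counts, and N reduced molecules give kN. It follows that:

**Fast/(fast + slow) = kD/(kD + kN) = D/(D + N).**

Subtract background from both bands, take this ratio in each lane, and multiply by 100.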